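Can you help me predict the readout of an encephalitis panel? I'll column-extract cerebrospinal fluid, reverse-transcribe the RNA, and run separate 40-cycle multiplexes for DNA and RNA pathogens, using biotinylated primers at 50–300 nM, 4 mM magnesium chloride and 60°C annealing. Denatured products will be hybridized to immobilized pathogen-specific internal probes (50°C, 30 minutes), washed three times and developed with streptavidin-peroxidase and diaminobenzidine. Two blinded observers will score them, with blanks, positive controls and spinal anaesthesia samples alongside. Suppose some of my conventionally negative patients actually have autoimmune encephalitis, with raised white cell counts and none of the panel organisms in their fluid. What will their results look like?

A spot in this assay requires two separate recognition events. The primers must first generate a biotinylated product, and that product must then pair with a probe directed at sequence lying between the intended primer sites. Anything that fails to pair is washed away before the peroxidase is added, so DNA can amplify abundantly without producing any colour.

That matters for inflamed fluid, because the extra white cells supply human DNA and RNA. With many primers, 4 mM magnesium and 40 cycles, I would expect some primer dimers and misprimed human products. Could these look like an infection? They would also need a substantial match to an internal probe, strong enough to hold at 50°C and survive three washes. Dimers consist essentially of primer sequence, and a stray human fragment is very unlikely to contain the required stretch. More host template may increase these by-products, but it does not make them complementary to the probes.

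Your autoimmune encephalitis patients should therefore be negative on both the DNA and RNA panels. Their pathogen spots should show no brown deposit above background, resembling the blanks and spinal anaesthesia samples, while the positive controls develop normally. Report them as having no panel organism detected. They will look the same as patients infected with something outside the panel, so the autoimmune diagnosis will rest on clinical findings, imaging and neuronal antibody testing.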